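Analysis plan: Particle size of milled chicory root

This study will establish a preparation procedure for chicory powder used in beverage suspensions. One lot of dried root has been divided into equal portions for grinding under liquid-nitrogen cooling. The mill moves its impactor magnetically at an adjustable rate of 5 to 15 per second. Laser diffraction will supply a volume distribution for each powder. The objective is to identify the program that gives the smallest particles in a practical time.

Because the impactor is driven magnetically, its fastest setting may grind more coarsely than an intermediate one, and added time may not compensate. We will therefore select rate first, comparing 8, 10, 12 and 15 per second over four 3-minute cycles. The lowest D[3,2] = 1/Σ(vᵢ/dᵢ), with vᵢ the volume fraction at diameter dᵢ, will determine the choice. Since support for this pattern is limited, independent loads will verify that rate and its neighbors. We will then vary duration at that rate and retain the shortest time on the size plateau.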